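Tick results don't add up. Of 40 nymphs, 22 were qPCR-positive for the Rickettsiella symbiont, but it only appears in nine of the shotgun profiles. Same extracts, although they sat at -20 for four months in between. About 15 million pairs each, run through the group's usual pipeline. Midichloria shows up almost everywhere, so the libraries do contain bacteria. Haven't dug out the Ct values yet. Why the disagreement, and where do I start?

My best bet is that Rickettsiella is below the shotgun detection limit in the 13 missing ticks. qPCR can detect a handful of copies, whereas nearly all your reads will be tick. Midichloria can be very abundant, so finding it says little about sensitivity for a scarcer organism.

Start with the Ct values, plotted against non-host read counts and coloured by shotgun result. If the nine detections have the lowest Cts, with depth explaining the borderline cases, you have your answer. Any tick with a strong Ct and no detection deserves a closer look.

Next I'd suspect the pipeline, since an abundance cutoff or a distant reference genome can hide a symbiont that was sequenced perfectly well. Check the unfiltered output at genus level and see which Rickettsiella genomes the database holds. Then map all 40 libraries with Bowtie2 in very sensitive local mode against the closest Rickettsiella genomes, including tick, Midichloria and Coxiella as competitors. Reads scattered across the genome support presence, while piles over rRNA genes do not. Your 18 negatives give you a background level. If mapping recovers plenty of reads, update the database or relax the filter.

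The third possibility is that the qPCR is overcalling, particularly if the missing samples have Cts above about 35. Check the no-template controls, extraction blanks and any melt curves, and Sanger sequence a few discordant products. Four months at -20 is unlikely to matter, but repeating the qPCR on about six discordant and three concordant extracts tests both storage and reproducibility. Also confirm that the nine are among the 22, since a mismatch could mean swapped labels.

If it comes down to low load, report prevalence from qPCR and use the shotgun data for the abundant community members. I wouldn't pay for more sequencing until mapping shows it would help, because a tick five cycles later needs roughly 30 times the depth for the same signal.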